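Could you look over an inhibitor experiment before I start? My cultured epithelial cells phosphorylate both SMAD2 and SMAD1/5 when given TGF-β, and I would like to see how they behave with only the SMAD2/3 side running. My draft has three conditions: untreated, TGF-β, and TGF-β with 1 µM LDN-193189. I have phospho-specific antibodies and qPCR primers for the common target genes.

Make your main test condition 1 µM LDN-193189 together with 0.125–0.25 µM SB-431542. Although LDN-193189 is enough against BMP, it merely dampens SMAD1/5 phosphorylation triggered by TGF-β, so your draft would leave both sides running. The suggested reason, still unconfirmed, is that ACVR1 keeps recruiting SMAD1/5 while inhibited and lets neighboring TGFBR1 act on it. A little SB-431542 eliminates the leftover signal at small cost to SMAD2.

Begin with a time course to locate the maximum, which is usually around an hour. At that time, collect untreated cells and cells given TGF-β with solvent, either compound, both compounds, or 10 µM SB-431542 to show total inhibition. Add BMP4 wells with and without LDN-193189 to test your stock.

For each antibody, divide the treated signal above baseline by the uninhibited signal above baseline. Settle on the least SB-431542 that makes this ratio about zero for phospho-SMAD1/5 while keeping it near one for phospho-SMAD2. Finally, use your primers: ID1 and ID3 should barely respond, and JUNB should still rise.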